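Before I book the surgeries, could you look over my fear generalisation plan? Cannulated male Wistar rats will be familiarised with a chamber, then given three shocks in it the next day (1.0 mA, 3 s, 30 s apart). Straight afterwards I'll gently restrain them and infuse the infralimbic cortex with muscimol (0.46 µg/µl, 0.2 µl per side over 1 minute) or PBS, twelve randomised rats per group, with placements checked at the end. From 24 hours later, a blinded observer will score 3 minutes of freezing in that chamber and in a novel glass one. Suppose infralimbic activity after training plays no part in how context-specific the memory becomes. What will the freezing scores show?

I start with what this method was built on: adult rodents that freeze to learned threats, distinguish chambers and move normally at testing. Cannulated Wistar rats should meet those conditions, provided the drug has gone.

Could muscimol itself raise freezing in the glass chamber? The dose is only 92 ng per side, and its action lasts hours, so immobility a day later is unlikely. Shocks and restraint could sensitise the rats, but both groups receive them. To separate the groups, this brief local inactivation would have to amplify sensitisation lastingly, and I see little reason to expect that after only three shocks in a familiar chamber.

I also wonder about spread into prelimbic cortex. Some diffusion is possible, but 0.2 µl should keep the strongest effect near the tips, and the placement checks will identify dorsal misses.

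On your supposition, then, I expect both groups to freeze substantially in the shocked chamber and much less in the glass one, with a similar gap between chambers. Any modest freezing to novelty should be shared, giving a clear chamber effect and no treatment-by-chamber interaction. I would book the surgeries as planned.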